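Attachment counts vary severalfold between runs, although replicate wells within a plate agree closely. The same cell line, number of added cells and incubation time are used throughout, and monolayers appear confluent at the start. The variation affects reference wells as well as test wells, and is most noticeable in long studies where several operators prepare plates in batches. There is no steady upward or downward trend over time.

The likeliest cause is a handling step applied to a whole plate, and I'd look at washing first. One person can wash very consistently, giving tight replicates, while another removes several times as many cells. Standardise the number of washes, volume, dispensing speed and position, and how wells are emptied. For 96-well plates, three gentle 150 µL washes down the wall with warm buffer containing calcium and magnesium are a reasonable start.

Next comes waiting time during batch preparation. The incubation may be identical on paper while cells sit in suspension, plates cool or later plates wait to be washed. Stagger the starts, handle one plate at a time, and use the suspension within about 30 minutes, remixing before each plate. Settling and differences in counting can both change the number actually delivered, so take a reading before washing and express attachment as a fraction of input.

The other main candidate is culture condition. Monolayers that have just closed can behave differently from those confluent for days, and harvest density or overlong trypsinisation can alter the added cells. Fix the seeding density, days in culture, last feed and harvest method, and use one serum lot and single-use aliquots of any stimulus.

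To find the source, first sort existing reference counts by operator, preparation batch and position in the processing order. Then have two operators each prepare two reference plates on the same day, swapping one each just before washing. If counts follow the person washing, you have the step. If they follow the preparer, compare input readings and preparation technique. Add a plate given cells held for your longest realistic delay to test timing. If all agree that day, look to cultures and reagents between runs. Have the operators watch each other too, since the difference is often something unwritten.

Keep reference and background wells on every plate, and spread treatments across operators and batches. Normalising to each plate's reference may rescue existing data, provided test-to-reference ratios are stable between high and low runs. If variation persists, assign washing to one person or a gentle plate washer.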